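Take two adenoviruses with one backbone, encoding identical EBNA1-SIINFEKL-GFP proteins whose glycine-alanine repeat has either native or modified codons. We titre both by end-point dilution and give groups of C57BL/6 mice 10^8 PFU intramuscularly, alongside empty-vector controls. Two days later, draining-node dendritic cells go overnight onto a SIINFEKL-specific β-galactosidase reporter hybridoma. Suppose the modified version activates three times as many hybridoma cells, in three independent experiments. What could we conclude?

The codon changes lie inside the transgene, so both viruses have the same capsid and enter cells by the same route. Could one preparation nevertheless deliver more copies of the gene? Stocks do differ in their proportion of defective particles, but we have matched the doses by infectivity, which largely allows for that. End-point titres are usually good to within roughly twofold, so delivery alone would require an unusually large mismatch that also happened to favour the modified virus. Unequal injections would not keep favouring it across three experiments. Delivery is therefore an unlikely explanation for a threefold difference.

We could conclude that the codons of the glycine-alanine repeat influence antigen presentation in vivo. With the modified sequence, draining-node dendritic cells display more SIINFEKL on H-2Kb, as read by the hybridoma against the empty-vector background. Because the two proteins are identical, the difference traces to the nucleotide sequence. This supports the idea that the native repeat mRNA restrains EBNA1 synthesis and so limits the supply of peptides to MHC class I.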